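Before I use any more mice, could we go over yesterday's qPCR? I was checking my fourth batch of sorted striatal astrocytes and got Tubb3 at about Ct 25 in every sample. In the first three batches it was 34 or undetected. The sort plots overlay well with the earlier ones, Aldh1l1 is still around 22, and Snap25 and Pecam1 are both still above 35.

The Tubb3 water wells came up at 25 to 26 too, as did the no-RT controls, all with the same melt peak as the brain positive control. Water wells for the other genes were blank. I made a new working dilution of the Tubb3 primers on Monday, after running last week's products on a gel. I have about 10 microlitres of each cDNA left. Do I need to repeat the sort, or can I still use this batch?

You don't need to repeat the sort on this evidence, and the batch is very likely fine. Water wells at the same Ct as your samples mean the Tubb3 signal comes from contamination in the assay. The matching melt peak and the timing point to last week's PCR product getting into Monday's primer dilution. Snap25 above 35 and unchanged Aldh1l1 support a clean sort.

1. Discard that dilution and the water used to make it. Clean the bench and pipettes with 10% bleach, then rinse.
2. Make a fresh dilution from stock with new water and filter tips, using pipettes that haven't handled PCR products.
3. Before spending any cDNA, run three water wells and the brain positive control. If the water still amplifies, try fresh master mix, then order new primers, as the stock may be contaminated. A pair targeting another part of Tubb3 would sidestep the old product.
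4. Once the blanks are clean, rerun Tubb3 in duplicate with no-RT controls, using 1 microlitre per well or your usual input if that fits.

A Ct of 34 or later would match your earlier batches. Yesterday's Tubb3 values can't be rescued by subtracting background, but the other genes stand. From now on, keep opened PCR products away from the setup area and freeze primers in small aliquots.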